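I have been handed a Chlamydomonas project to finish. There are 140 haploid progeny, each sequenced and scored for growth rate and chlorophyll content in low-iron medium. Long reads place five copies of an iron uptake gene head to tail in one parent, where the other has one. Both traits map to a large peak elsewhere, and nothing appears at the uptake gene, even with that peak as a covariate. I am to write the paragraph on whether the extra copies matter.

What has the scan actually tested? It tells me whether it matters which parent supplied the region. An array can contract or expand between unchanged markers, so I cannot assume those progeny received five copies. Knowing its location does not help with that, and neither would more markers.

First I need a count for every phenotyped line, ideally from the culture assayed. I will divide mean deduplicated depth over the repeat unit by depth over single-copy flanks.

Next I will plot counts by flanking haplotype and calculate f, the difference between the class means divided by the parental difference of four. If the classes averaged three and one, f would be one half. With a linear effect, the required sample grows as 1/f², so the scan would need about four times as many progeny. Depth only averages a culture, so I will also look for length variation among subclones and among parental reads spanning the array.

Then I will tabulate counts against the allele at the large peak, make sure every available combination is phenotyped, and flag sparse ones. My model is trait = a + b × copies + c × genotype + d × copies × genotype. With genotype coded zero or one, the slopes are b and b + d, each needing a confidence interval. Growth and chlorophyll get separate fits, because they might respond in different backgrounds. Treating copies as categories will check for a plateau, and refitting among carriers of the five-copy parent's haplotype will separate dosage from linked variants.

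For confirmation I want otherwise identical clones with different counts in the responsive background, including one with a single copy, all recounted during the assay.

I do not know that this array is unstable. If counts match the parents, the scan stands for the average effect. For now I can write only that no haplotype effect was detected. Saying that dosage matters little requires intervals excluding a meaningful effect.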